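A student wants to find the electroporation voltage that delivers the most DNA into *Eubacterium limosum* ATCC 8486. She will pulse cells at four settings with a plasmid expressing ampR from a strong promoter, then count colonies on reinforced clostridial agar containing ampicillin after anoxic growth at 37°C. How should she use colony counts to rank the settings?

A transformant is counted only if it survives selection. Thus, colonies equal transformants plated multiplied by the fraction surviving, plus background. On ampicillin agar, ampR can leave that fraction near zero in this organism, hiding every difference between voltages. Carbenicillin at about 15–25 µg/ml permits survival while suppressing background. Since 25 divided by 15 is under two, coarse dose steps can miss it.

She should therefore compare marked and unmarked cells at 10, 15, 20, 25 and 35 µg/ml carbenicillin, then rank voltages by colonies per microgram at a dose that admits only marked cells.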